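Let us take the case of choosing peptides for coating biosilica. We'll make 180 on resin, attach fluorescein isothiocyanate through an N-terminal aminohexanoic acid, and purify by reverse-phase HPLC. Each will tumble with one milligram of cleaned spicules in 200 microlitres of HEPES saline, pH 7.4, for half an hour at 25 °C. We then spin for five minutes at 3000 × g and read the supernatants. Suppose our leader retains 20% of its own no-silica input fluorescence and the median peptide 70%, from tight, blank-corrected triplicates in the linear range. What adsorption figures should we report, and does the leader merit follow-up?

We are measuring fluorescence lost from solution, so let's trace what besides the spicules could remove it. Tube walls can take up peptide, tumbling can encourage aggregation, and the spin can pellet aggregates. Each peptide has its own no-silica reference, however, and with the same tubes and handling those losses largely cancel. Dense spicules should settle readily at 3000 × g, while dissolved peptide stays up.

Next we ask whether the spicules could dim the dye without binding it. Fluorescein fades in acid, and leftover cleaning oxidant could bleach it. But HEPES should hold pH 7.4 against a milligram of cleaned silica, and a fivefold dimming would require a fall to roughly pH 5.5 or below. General dimming would also affect the whole library, whereas our median peptide keeps 70%. That is a poor explanation for the leader.

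Then we have the label itself. The aminohexanoic acid spacer prevents the acid-driven truncation that directly attached N-terminal FITC can cause during cleavage, and HPLC removes free dye. Labelling still removes the terminal positive charge and adds an anionic aromatic group, which can shift affinity for negatively charged silica. Every peptide carries the same modification, and fluorescein itself has little attraction to silica at this pH. It might reorder close competitors, but it is unlikely to create a gap of fifty percentage points.

We should report 80% adsorption for the leader and 30% for the median, measured by solution depletion of labelled peptides under these conditions. That is about 2.7 times the fraction bound, which we should not present as an affinity ratio or a surface capacity. The leader does merit follow-up, with a binding isotherm, a wash-off test and confirmation in the form we intend to use for coating.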